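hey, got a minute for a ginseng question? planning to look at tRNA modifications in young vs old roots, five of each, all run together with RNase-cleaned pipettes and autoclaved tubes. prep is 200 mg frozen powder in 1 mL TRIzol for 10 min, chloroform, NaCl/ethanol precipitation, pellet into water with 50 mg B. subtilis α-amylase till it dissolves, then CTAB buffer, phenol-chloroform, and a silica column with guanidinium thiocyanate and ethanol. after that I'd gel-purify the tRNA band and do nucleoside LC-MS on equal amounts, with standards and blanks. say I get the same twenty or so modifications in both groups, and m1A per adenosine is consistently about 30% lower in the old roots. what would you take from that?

If this result turned out wrong, I'd look first at the amylase step, since clean pipettes can't protect against nucleases in the enzyme itself, and old roots might take longer to dissolve. Simply losing some tRNA wouldn't do much, because it is compact, you select it by size, and you normalise to adenosine. The misleading route would be rRNA fragments entering the tRNA band and diluting its modifications. That would need roughly 30% of the old-root band to be extra, non-tRNA material. Some nicking is plausible, but damage on that scale should show as smearing on your gel, and it would lower dihydrouridine, t6A and other tRNA-typical marks together. Bacterial RNA from the enzyme would appear in a blank taken through the whole prep.

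I'd also consider m1A rearranging to m6A. That needs alkali or prolonged heat, though, and samples processed together should suffer similarly. A consistent 30% gap seems unlikely to arise that way, and it would leave a matching rise in m6A.

With a sharp band and the other modifications holding roughly level, I'd take the result at face value: both ages share the same modification repertoire, and old roots carry about 30% less m1A per adenosine in their tRNA pool. Your existing gel and LC-MS data provide those checks. Bulk nucleosides won't tell you whether individual sites are less methylated or the mix of tRNAs has shifted, so I'd leave the mechanism open.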